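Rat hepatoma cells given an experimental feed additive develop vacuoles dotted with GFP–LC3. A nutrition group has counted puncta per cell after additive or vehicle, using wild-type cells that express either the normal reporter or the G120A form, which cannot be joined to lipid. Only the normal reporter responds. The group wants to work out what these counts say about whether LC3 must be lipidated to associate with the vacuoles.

Start with how a count arises. A punctum is scored when enough tagged protein collects in one place, whether on a membrane or in an aggregate. Untagged LC3 contributes no light.

1. G120A can fail to collect for two reasons. It may be unable to bind, or endogenous lipidated LC3 may be recruited ahead of it. Both predict a diffuse signal in wild-type cells, so neither replication nor matched expression separates them.

2. The predictions diverge once lipidated LC3 is gone. An incapable mutant stays diffuse, whereas a displaced one can now form puncta. We therefore need ATG5 knockouts, shown by immunoblot to lack LC3-II even after chloroquine.

3. Normal GFP–LC3 is also unlipidated in those cells, so the two reporters should agree there. Express each separately in knockout and parental cells.

4. Give each combination vehicle, additive or two hours of starvation, making 2 × 2 × 3 = 12 groups. Starvation requires lipidation and should induce puncta only with the normal reporter in parental cells.

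5. Backgrounds differ, because knockouts accumulate p62, which gathers unlipidated LC3 into aggregates. Within each combination, calculate:

Induction = mean treated puncta per cell − mean vehicle puncta per cell.

6. Induction of both reporters in knockouts means lipidation is dispensable, although lipidated LC3 may be preferred. Induction of only the normal reporter in parental cells supports a requirement, if knockouts still form vacuoles. Induction of only the normal reporter in knockouts calls step 3 into question, so investigate residual or ATG5-independent lipidation.

7. Counts cannot establish location, so confirm that puncta sit on vacuole membranes. Then extract with saponin and blot the retained endogenous LC3 against a membrane protein loading control. Additive-dependent LC3-I retention without LC3-II in knockouts supports independent binding, and retention in parental cells argues against a knockout artifact.

The competition assumed here is untested, and evidence for masking is slim. This additive may prove to need lipidation after all.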